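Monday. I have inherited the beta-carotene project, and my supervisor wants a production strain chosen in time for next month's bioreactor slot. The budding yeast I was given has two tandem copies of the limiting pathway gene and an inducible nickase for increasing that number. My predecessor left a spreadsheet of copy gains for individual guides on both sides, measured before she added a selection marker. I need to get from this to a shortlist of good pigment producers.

Most people would take the top guide from each side, and that was my instinct too. But two strong nicks can deliver less than their sum, or nothing, leaving me no dosage range to screen.

I need one strong nick and a gentler partner. The marker may have changed the spacing, so I will remeasure each guide in the current strain. Then I will pair the best with an opposite guide having a third to half of its rate. I will try a nearly inactive one too, since it could still multiply the gain.

Singles, pairs and a no-guide control each get three cultures and three days of induction. My rate is the qPCR copy gain divided by generations, counted by summing log2(final density / initial density) over passages. The highest absolute rate wins. The evidence for unequal pairing is narrow, so this comparison is my check. If things stall, I will weaken one side.

Finally, I will confirm the arrays with long reads and shortlist by pigment yield, which may peak at intermediate dosage.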